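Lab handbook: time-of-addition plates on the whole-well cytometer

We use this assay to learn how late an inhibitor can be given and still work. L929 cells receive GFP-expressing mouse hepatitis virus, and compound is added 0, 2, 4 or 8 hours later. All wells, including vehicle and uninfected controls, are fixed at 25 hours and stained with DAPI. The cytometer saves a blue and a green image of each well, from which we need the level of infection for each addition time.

The usual analysis gates nuclei on GFP, but this virus fuses and kills cells, and dying syncytia can lose GFP while still attached. The gate calls them uninfected.

1. Export the DAPI images, because nuclei remain visible after GFP fades.
2. Merge closely spaced nuclei and keep large clusters as syncytia, so that dark ones count too.
3. Check that your cutoffs recover hand-marked syncytia and almost nothing in equally dense uninfected wells, because crowding can mimic fusion.
4. Report syncytia, GFP area and nuclear count together, since weak fluorescence can mean either protection or advanced infection.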